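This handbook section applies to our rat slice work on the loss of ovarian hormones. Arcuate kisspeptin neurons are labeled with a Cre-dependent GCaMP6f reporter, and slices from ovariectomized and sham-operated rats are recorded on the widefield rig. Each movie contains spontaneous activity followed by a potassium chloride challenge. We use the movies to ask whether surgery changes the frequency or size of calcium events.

1. Image both groups at one nonsaturating setting before collecting data. In mice, gonadectomy can brighten these neurons severalfold at rest without evidently increasing indicator protein or event frequency. That evidence is narrow, so test whether rats differ by comparing background-subtracted frames between events.
2. Run the potassium challenge in both groups. This matters most, because light chosen for dim tissue can clip bright tissue's responses, while the reverse can lose small events.
3. Keep a common setting if it works. Otherwise, change only illumination until resting histograms agree, starting with the 90th percentile under roughly 30% of full scale. This leaves room for responses.
4. Measure and log the light delivered. Matching conceals real differences, which (fluorescence − camera offset)/(power × exposure) approximately restores.
5. Report (F − F0)/F0, with F0 as resting fluorescence, and set thresholds from each cell's noise. Treat amplitude differences carefully, since brighter baselines reduce this ratio for the same absolute rise.
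6. Inspect peak frames and compare bleaching between groups, because saturation or unequal fading can imitate an effect of surgery.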